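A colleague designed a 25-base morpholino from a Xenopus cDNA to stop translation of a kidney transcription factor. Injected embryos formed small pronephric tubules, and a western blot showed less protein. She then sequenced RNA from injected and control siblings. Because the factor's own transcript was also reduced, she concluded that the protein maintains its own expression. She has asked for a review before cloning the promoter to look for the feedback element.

Map the morpholino onto the genomic sequence before cloning anything. The feedback argument assumes that the oligo affects only translation, which the western cannot show. A target spanning an exon–exon junction can cause intron retention, even with only about 12 consecutive bases pairing to the pre-mRNA. A target wholly inside an internal exon can cause skipping, even when it covers the start codon. If the faulty RNA undergoes nonsense-mediated decay, transcript levels fall without any feedback.

Evidence for the junction effect is thin, so she should test her own embryos at the dose used for sequencing. Run RT-PCR from the exons flanking the junction or targeted exon, looking for both longer and shorter products. Add an intronic primer if the intron is long. A longer band must survive DNase, disappear without reverse transcriptase, and be enriched over control-injected siblings. Sequence abnormal products for premature stops, and measure correctly spliced RNA against a reference transcript.

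If splicing is disturbed, the reduced transcript cannot establish autoregulation. She should repeat the measurement with a non-overlapping morpholino shown to leave splicing intact.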